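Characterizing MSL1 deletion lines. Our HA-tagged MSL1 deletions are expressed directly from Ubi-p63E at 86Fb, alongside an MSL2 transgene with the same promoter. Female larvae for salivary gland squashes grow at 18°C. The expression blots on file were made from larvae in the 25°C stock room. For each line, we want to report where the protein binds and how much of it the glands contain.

The filed blots may underestimate the protein in your squashes. Co-expressed Ubi-driven MSL1 and MSL2 can be more abundant at 18°C, although GAL4/UAS experience suggests the opposite. Support comes from one genotype at one site, and the size of the increase is unknown, so measure it.

1. Raise each line at both temperatures and blot female third-instar salivary glands. This step matters most, because it samples the material you actually stain.
2. Probe for MSL1, MSL2 and a loading control, with wild-type males as a reference. Extra MSL1 raises MSL2, so both may climb together.
3. Load a twofold dilution series to keep measurements within the linear range.
4. Calculate R by dividing the loading-normalized signal at 18°C by that at 25°C. Repeat with independent rearings, since a confidence interval for log R above zero is what supports an increase.
5. Compare each deletion with full-length MSL1 at equal temperature and copy number, because surplus protein can conceal weak binding.

Report the 18°C level beside the images. The filed blots are a fair substitute only if R is near one.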